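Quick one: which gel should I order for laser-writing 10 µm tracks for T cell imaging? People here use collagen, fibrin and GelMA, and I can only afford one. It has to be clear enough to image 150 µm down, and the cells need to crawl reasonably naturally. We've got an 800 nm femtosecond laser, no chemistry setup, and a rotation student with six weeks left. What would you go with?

I'd order rat-tail type I collagen, acid-extracted, at a stock concentration of at least 4 mg/mL. T cells crawl well in it, imaging 150 µm down is routine by confocal or two-photon, and your laser can ablate it without additives. Fibrin is better if you're modeling clots or wounds. GelMA is clearer, but needs photocuring, and its fine mesh largely stops cells crawling outside the tracks.

To get the student going in the first week:

1. On ice, mix the collagen with 10x PBS, neutralize to about pH 7.4 with NaOH and dilute to 3 mg/mL.
2. Cast a layer about 300 µm thick in a glass-bottom dish, leaving a small loading well. Gel for 45 minutes at 37°C, then cover with medium. Wait about 24 hours before writing, since tracks in freshly set collagen can close as the laser's bubbles collapse.
3. Using a high-NA water objective, test roughly 50 to 300 mW at the sample, assuming an 80 MHz laser, going higher or scanning slower if nothing opens. Cut outward from the well and allow up to two hours for bubbles to clear. Take the lowest power that lets 1 µm beads enter, since a dark track isn't necessarily empty.
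4. Add labeled, activated T cells and image at 37°C every 20 to 30 seconds, including uncut gel as a control.

If the cells ignore the tracks, use denser collagen, and if they barely enter the surrounding gel, drop toward 2 mg/mL. Borrow an aliquot from a colleague now so the power tests are done before your bottle arrives.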